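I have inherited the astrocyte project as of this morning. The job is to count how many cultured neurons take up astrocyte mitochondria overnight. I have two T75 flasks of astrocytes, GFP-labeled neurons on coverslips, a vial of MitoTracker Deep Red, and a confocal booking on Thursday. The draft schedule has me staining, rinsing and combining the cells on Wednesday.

What else could turn a neuron red? The dye could travel alone. Rinses clear the liquid around my astrocytes, but the cells will go on releasing their internal supply, and the neurons' own mitochondria will collect it. I would score that as uptake, even after giving the donors an hour's rest.

So staining moves to Tuesday. I'll use 100 nM for 20 minutes at 37°C, rinse with PBS, and do five 10 mL medium washes. Then comes the essential part: the astrocytes stay attached in 12 mL of dye-free medium for a full day. On Wednesday I'll pour that off, rinse, detach them, and wash the pellet twice before seeding.

That interval has been tried in few cell types, so I need my own check. Some neurons will sit beneath stained donors in a 0.4 µm insert for the whole night. They should look like neurons given unstained donors.

On Thursday I'll look for discrete red organelles within z-stacks and distrust evenly red networks. Contact could still pass dye, so any major claim needs repeating with a mitochondrial fluorescent protein.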